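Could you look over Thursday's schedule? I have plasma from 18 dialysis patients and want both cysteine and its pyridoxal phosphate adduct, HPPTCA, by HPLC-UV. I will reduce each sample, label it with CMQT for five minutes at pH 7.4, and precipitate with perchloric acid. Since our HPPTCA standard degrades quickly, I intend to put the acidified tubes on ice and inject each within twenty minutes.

Leave the acidified samples and calibrators at room temperature for five hours before spinning and injecting. Your schedule would miss most of the HPPTCA, because leftover CMQT labels it slowly, and only after acidification. Cysteine reacts in minutes and barely changes afterwards, so it would give you no warning. During the wait, do not ice, neutralize or remove excess reagent. Unlike your standard, the labelled product keeps for at least 48 hours. These timings come from one laboratory, so confirm the plateau by injecting one preparation hourly and again the following day.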